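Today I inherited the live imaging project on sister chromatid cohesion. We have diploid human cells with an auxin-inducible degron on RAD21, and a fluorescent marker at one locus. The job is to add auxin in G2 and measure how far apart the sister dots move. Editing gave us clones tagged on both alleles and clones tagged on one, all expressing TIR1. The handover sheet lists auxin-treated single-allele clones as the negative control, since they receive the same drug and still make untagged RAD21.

Those single-allele cells establish cohesion with both kinds of RAD21, and auxin then pulls one kind out. Even if one allele suffices to build cohesion, that does not show that established cohesion survives losing the other's product. They could show around half the full separation, making my effect look much too small. I will treat them as partially depleted.

My baseline must lose no RAD21, so I need doubly tagged cells without TIR1, given auxin. The single-allele clones get their own TIR1-free partner. Untagged cells with TIR1 and auxin will test toxicity, and untreated null/+ cells will test dosage.

I will confirm normal dot spacing before treatment, check that the controls agree, and compare each depleted group with its partner by Mann-Whitney test, repeating on separate days. TEV cleavage at two different positions can provide independent confirmation.

I am borrowing this expectation from fly cohesin, and labs do not all see the same thing. The single-allele pair will tell me whether it holds with our endogenous tag.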